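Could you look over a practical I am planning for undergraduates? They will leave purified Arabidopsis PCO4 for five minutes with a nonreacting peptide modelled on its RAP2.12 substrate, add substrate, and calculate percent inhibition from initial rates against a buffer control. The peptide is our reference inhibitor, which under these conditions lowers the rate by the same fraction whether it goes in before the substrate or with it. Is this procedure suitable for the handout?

Yes. Preincubating PCO4 with a substrate mimic can give rates several times those of enzyme held alone, making an intended inhibitor look like an activator, so an unfamiliar mimic needs testing in both orders of addition. Your peptide inhibits equally either way, which already answers that question.

Have the students hold the peptide and control tubes for the same five minutes, start both with substrate, and fit the early linear slopes. Percent inhibition is 100 × (1 − peptide rate/control rate). Put the procedure in the handout as it stands.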